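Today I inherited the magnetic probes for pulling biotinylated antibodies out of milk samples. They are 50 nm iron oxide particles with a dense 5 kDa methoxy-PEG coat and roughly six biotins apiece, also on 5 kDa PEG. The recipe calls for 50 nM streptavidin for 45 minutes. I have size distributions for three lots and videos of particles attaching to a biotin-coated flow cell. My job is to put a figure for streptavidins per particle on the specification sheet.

I am tempted to write six, but that only counts available sites. With tether and coat equally long, the biotins will spend most of their time hidden among neighbouring chains. Association could be as slow as 10²–10³ M⁻¹s⁻¹. Putting that k, my concentration and 2,700 seconds into 1 − exp(−kCt) gives about 1–13% occupancy, or less than one protein per particle. That range is borrowed from gold, so I need a measurement.

Above all, I need particles whose biotins stand clear, so I will order the same tether in a 3 kDa coat. I will drip them into stirred streptavidin at 0.05, 0.5 and 5 µM, wash them, and look for a plateau in attachment rate.

The old lots go through the flow cell at the same particle concentration. I must subtract blocked-surface counts and check that transport is not limiting the initial rates. Assuming capture scales with loading, m = 6 × (lot rate/plateau rate) is my upper estimate. I will report exp(−m) beside it, since users should know what fraction carries nothing.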